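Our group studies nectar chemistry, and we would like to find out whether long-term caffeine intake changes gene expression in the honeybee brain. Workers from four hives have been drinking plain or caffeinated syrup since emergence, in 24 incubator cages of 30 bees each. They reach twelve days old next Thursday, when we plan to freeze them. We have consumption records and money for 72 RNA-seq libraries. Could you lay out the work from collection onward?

Your bees share a birthday, but they may not share a stage of maturation. Within eight days, even dark cages contain nurse-like and forager-like workers, with the latter ranging from none to over half. This difference can involve about ten times as many brain genes as a gut microbiota treatment. Its size relative to caffeine is something your own data must show. Identify the two types before spending any libraries.

1. Take about ten bees at random per cage. From your hives, add nurses with pollen-filled guts and returning pollen foragers.
2. Weigh each body and gut. While removing the brain, grade the hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed).
3. Keep the brain and the gutted thorax and abdomen at −80°C. Never wash or grind the carcass.
4. Soak it in hexane for ten minutes, reduce the extract to about 100 µL, and run gas chromatography–mass spectrometry with diets balanced across runs.
5. Remove failed extracts, non-hydrocarbons, compounds always under 0.1%, and compounds present in fewer than half the samples of every diet. Divide each peak area by total hydrocarbon area.
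6. Apply Ward clustering to Euclidean distances, and let the hive bees identify the clusters.
7. Inspect a Bray–Curtis ordination, and verify that forager-like bees average lower weights and gland grades. Keep an intermediate class if one appears.
8. Count states by cage and diet. Fit a binomial mixed model of state against diet to all sampled cage bees, with cage within hive as random effects.
9. If caffeine shifts state, matching would erase part of its effect, so draw brains randomly and present adjusted and unadjusted analyses. Otherwise, follow a rule fixed beforehand: balance states, or use only the commoner one if the other is scarce.
10. Model expression ~ diet + state + batch with the same random effects, and assess overlap between caffeine genes and state genes with a hypergeometric test.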